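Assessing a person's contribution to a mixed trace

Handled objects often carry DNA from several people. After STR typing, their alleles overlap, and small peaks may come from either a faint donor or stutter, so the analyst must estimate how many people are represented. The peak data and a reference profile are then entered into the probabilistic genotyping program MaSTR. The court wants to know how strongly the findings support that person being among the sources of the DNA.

The natural choice is the likelihood ratio (LR) labelled "sub-source", but this Simple LR combines loci without tracking which component the person occupies. A spare contributor probably gives strangers more opportunities to fit. Overcount by one, and non-contributors can be expected to score above 1, even with good DNA.

Quote the Overall LR instead, notwithstanding its "sub-sub-source" label. For N unrelated unknown contributors, it is calculated as follows:

Overall LR = (1/N) × Σᵢ Πₗ LR(i,l)

The term LR(i,l) places the person in position i at locus l. Because multiplication precedes averaging, one position must fit the entire profile. Non-contributors then generally remain below or close to 1. The choice matters little for clear majors, but can mean several orders of magnitude for minor or equal donors.

Verify the installed version's definitions, analyse each credible contributor number, and disclose conflicting conclusions, since too few contributors can exclude true donors. This behaviour has been examined only narrowly, and not in relatives. Laboratories should measure it by deliberately overcounting known mixtures and comparing both LRs for non-donors.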